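An embryologist would naturally assume that a gene still active after β-catenin production is blocked doesn't need β-catenin. Yet in sea urchins, twenty minutes of production after fertilization activates the skeleton genes, so a slightly late block misses their dependence, even in thoroughly abnormal embryos. An outcome that needs very little can survive losing most of its input.

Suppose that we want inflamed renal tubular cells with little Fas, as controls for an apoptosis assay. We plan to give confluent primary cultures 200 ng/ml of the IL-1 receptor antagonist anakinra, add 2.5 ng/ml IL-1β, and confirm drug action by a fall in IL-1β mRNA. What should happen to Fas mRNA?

This block also lets some input through, and a different outcome vouches for it.

| Role | Embryo | Tubular cells |
|---|---|---|
| Escaping input | Early β-catenin | Unblocked signaling |
| Reassuring sign | Abnormal shape | Lower IL-1β mRNA |
| Undemanding outcome | Skeleton genes | Fas |

Fas happens to be nearly maximal at about 40 pg/ml IL-1β. Expect it to stay high, probably because enough signal escapes, which would spoil the controls. Here the thing to adjust is dose, whereas in the embryo it is timing.

Genes sharing a receptor can saturate at very different doses, so a tenfold fall in one guarantees nothing for another. Dilute IL-1β until Fas returns to baseline, and select a dose that just induces it fully. Then titrate anakinra, accepting only a nontoxic concentration that brings Fas itself near baseline.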